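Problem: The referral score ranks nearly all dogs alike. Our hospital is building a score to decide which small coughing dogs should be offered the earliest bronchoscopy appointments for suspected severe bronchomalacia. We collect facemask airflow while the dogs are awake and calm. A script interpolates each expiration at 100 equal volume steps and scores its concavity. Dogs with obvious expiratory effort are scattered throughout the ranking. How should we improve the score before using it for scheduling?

Rebuild the score's inputs from the original flow-time recordings before adjusting any weights. Severely affected dogs may exhale in a brief rush followed by a lengthy, faint outflow, with no concavity. Equal volume steps leave that outflow only a few points, so your script largely discards the useful signal.

Take five to ten stable breaths per dog, correct the baseline, and let expiratory time, Te, extend to the next sustained inspiration. Plot flow and the volume left to exhale, V(t), against time. Calculate the share of Te remaining once flow has dropped from its peak to below 25% of it. Also calculate the area percentage, 100 × ∫V(t)dt/(tidal volume × Te).

Mark dogs for earlier review when the median share exceeds 0.14 or the median area is at most 31%. A high ratio of peak expiratory to peak inspiratory flow adds support. Inspect discordant traces, and exclude leaks and resting pauses.

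These thresholds are unproven for separating collapse from other coughs, so validate the ranking against blinded bronchoscopy. Never refuse an appointment because the score is normal.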